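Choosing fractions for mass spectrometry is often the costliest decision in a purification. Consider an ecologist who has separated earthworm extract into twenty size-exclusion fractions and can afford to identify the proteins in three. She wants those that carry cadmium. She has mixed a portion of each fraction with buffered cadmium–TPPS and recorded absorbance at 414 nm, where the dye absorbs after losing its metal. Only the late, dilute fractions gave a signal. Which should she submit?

Repeat the screen with 0.1% SDS before choosing anything. Proteins can hold on to metal-free TPPS and move its band to longer wavelengths. The cadmium complex lies only 18 nm away, at 432 nm, so released dye can pass for intact complex. The protein-rich fractions may thus contain excellent binders, and loading more would probably hide them further. SDS suppresses the association between dye and protein.

Form the complex from 2 µM TPPS and 6 µM cadmium sulfate in 50 mM HEPES–NaOH, pH 8.0, and then add the detergent, keeping these as the final assay concentrations. Check that cadmium-free dye stays at 414 nm in SDS at the highest protein load. Shortlist fractions that gain absorbance at 414 nm and lose it at 432 nm against a blank. Spike silent mixtures with EDTA to establish that release would have been visible.

Submit untreated portions of the shortlisted fractions. The screen is qualitative and only lightly validated, and it can miss weak, slow or detergent-sensitive binders. Verify the identified proteins by calorimetry without dye or SDS.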